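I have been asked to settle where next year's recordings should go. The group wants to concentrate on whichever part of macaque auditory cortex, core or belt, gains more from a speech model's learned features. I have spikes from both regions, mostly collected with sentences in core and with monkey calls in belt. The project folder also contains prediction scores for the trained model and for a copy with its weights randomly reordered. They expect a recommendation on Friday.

My recommendation will rest on two subtractions, so I need to trust what I subtract. Reordered trained weights can discard sound information that an ordinary untrained network retains, making learning look more valuable. That penalty depends on the stimuli and may be especially large for calls. The evidence is narrow, but belt could win just because of its playlist.

I will therefore rebuild the architecture from default initialization under several seeds, with unchanged fixed preprocessing and no saved weights or normalization statistics. Its first layers ought to predict roughly as well as the same lagged regression on the model's input. A large deficit would send me looking for silent or saturated units.

Then, for each region and sound class, I will calculate:

trained − reordered = (trained − fresh) + (fresh − reordered).

Only the first term belongs in the decision, and I will compare regions on sounds they share. I will also show a spectrogram baseline selected on validation data, trying both cochleagram and log-mel versions. A regional difference confined to the second term gives us no reason to move the electrodes.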